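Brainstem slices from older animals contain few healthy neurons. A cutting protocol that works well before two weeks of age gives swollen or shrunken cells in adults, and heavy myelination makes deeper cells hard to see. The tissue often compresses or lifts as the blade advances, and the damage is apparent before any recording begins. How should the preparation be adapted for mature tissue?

I'd switch to NMDG protective recovery and fix the cutting mechanics first, since no solution will rescue crushed tissue.

1. Support the block. Remove the meninges and trim nerve roots, which catch the blade and lift the tissue. Glue a short block against agar, or embed it in about 2% low-melting agarose.
2. Cut slowly. Use a fresh blade, minimise vertical vibration, and start at 0.03 to 0.05 mm/s with about 1 mm amplitude. Slices of 200 to 250 µm improve visibility.
3. Protect the cells. Under deep anaesthesia, perfuse transcardially with chilled, carbogenated NMDG solution containing 0.5 mM calcium, 10 mM magnesium, HEPES, ascorbate and pyruvate (pH 7.3 to 7.4, 300 to 310 mOsm). Dissect quickly and cut in the same solution.
4. Time the recovery. Allow 10 to 12 minutes in NMDG at 32 to 34 °C, then an hour in room-temperature HEPES holding solution. Overlong warm NMDG exposure impairs function.
5. Use infrared DIC or Dodt contrast and target cells 20 to 50 µm deep. Fluorescent labelling helps in dense myelin.

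If compression persists, slow the blade further or try a Compresstome. If slices cut cleanly but cells still die, try cutting at about 35 °C in standard or sucrose ACSF, which can work well for mature auditory brainstem.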